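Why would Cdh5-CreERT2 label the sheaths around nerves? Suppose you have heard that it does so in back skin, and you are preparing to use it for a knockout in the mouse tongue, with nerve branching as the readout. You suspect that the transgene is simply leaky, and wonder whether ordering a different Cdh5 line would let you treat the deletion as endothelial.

1. Do not count on another Cdh5 line to solve this. The cause in back skin is known: perineurial cells express Cdh5 themselves, though less strongly than endothelium. The driver is following real expression, so a replacement line would need checking too.

2. Find out whether tongue shares the pattern, since that is not established. Induce tdTomato reporter mice on your intended schedule and stain thick sections for neurofilament and CD31. Perineurium lacks CD31, whereas VE-cadherin can mark both tissues.

3. Examine bundles containing more than five fibers by confocal microscopy, because thin ones seldom have VE-cadherin-positive sheaths in skin. Bright vessels with no red, CD31-negative sheaths make perineurial deletion an unlikely explanation.

4. Test any labeled perineurial, Schwann or mural cells for expression and loss of your gene, because labeling alone shows neither. Until then, assign nerve changes to "Cdh5-expressing cells".

5. Accept the endothelial reading if none of these cells both expresses and loses the gene. If any does, obtain an endothelial driver confirmed to spare them and repeat the branch counts.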